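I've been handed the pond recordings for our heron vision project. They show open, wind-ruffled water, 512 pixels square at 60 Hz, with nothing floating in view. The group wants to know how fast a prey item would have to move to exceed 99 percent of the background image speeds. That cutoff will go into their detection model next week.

My cutoff sits in the tail, exactly where false tracking jumps would land. Default Kanade-Lucas-Tomasi tracking can apparently hop between similar ripples, and shrinking its 31-pixel window would invite more confusion. I'll widen it to 129 × 129 to pool ripples, with one pyramid level to keep matches nearby. I'll allow 8 pixels of forward-backward error, or I could lose most trajectories. These values are only roughly tuned, so I'll watch the fastest tracks on the video before taking the percentile, remembering that dropping failed tracks may pull it low.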